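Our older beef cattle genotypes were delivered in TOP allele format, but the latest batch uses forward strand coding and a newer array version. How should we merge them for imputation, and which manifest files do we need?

Convert everything to one coding before merging. I'd ask the lab to re-export the new batch with TOP and A/B allele columns, which is quick and leaves your historical data untouched. Illumina's "forward" follows dbSNP orientation and isn't necessarily the reference plus strand, so ask which they supplied.

You need the CSV manifest for each exact array version and revision, including any custom content. The useful columns are Name, IlmnStrand, SNP, SourceStrand, SourceSeq and, where present, RefStrand. If re-export is impossible, use the lab's SNP map or locus report and the manifest to build a lookup from forward to TOP alleles for each SNP. BPM and cluster files are only needed to call genotypes again from IDATs.

Put both sets on one assembly, usually ARS-UCD1.2, since older maps often use UMD3.1. Match by SNP name, check positions, and remove duplicates and unmapped markers. Don't rely on PLINK's merge errors to reveal flips, because A/T and C/G SNPs slip through. Drop those if unresolved.

Check that animals run on both arrays exceed 99% concordance. Without repeats, use parent and offspring conflicts and plot allele frequencies between batches within breed, where swaps fall on the opposite diagonal.

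Keep the target panel's nonshared SNPs for imputation. FImpute accepts dosages coded from A/B calls, while Beagle needs VCFs with consistent reference and alternate alleles.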